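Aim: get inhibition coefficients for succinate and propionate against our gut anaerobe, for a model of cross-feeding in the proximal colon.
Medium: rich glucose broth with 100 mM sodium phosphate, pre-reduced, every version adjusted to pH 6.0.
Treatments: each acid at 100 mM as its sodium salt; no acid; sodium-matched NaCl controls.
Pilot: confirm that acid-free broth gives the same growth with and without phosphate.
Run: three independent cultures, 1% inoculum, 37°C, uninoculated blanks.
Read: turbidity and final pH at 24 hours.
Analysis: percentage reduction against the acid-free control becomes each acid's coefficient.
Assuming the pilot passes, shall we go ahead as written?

Several obvious problems are already covered. Adjusting every medium to pH 6.0 fixes the starting proportion of undissociated acid, and the NaCl controls address the added sodium, provided each matches its own salt. Succinate buffers well near this pH and could improve growth by limiting acidification, but equal growth with and without phosphate would make that less worrying, and final pH will expose large differences.

What the pilot cannot show is whether phosphate changes the response to the acids. Cells may tolerate 100 mM phosphate when otherwise unstressed, yet respond differently when they are also spending energy exporting protons and coping with accumulated anions. The buffer also changes how far external pH falls, and therefore how much acid enters. An interaction is only a risk, but this is far more phosphate than you would expect dissolved in the colon, and any effect would be built into your coefficients.

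The more definite problem is the readout. In rich glucose broth, a 1% inoculum needs fewer than seven doublings to regain its original density. A culture doubling hourly and one doubling every three hours could both be at plateau by 24 hours. You would record almost no inhibition despite a two-thirds loss of growth rate, which in the colon could decide whether the organism persists or washes out. A single concentration also gives no curve from which to predict inhibition at the lower levels your model will encounter, particularly for succinate.

So I would not run it as written, even if the pilot passes. Take growth curves across a concentration series for each acid, and fit the coefficients to early exponential rates relative to the sodium-matched controls, before pH has drifted much. Include an inhibitory concentration of each acid at low phosphate, with matched sodium, starting pH and its own acid-free control. If relative inhibition agrees, keep the 100 mM series; if it differs, derive the coefficients at low phosphate under pH control.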